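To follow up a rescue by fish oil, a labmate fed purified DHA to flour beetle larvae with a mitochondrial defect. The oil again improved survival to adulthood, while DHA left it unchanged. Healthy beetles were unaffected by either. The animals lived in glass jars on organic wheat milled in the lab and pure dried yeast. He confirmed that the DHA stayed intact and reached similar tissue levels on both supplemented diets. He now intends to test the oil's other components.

Moving on is justified. One reason to hesitate over such a result is a diet containing nipagin or another additive that could stress already impaired mitochondria. An additive of that kind may hide the benefit of a purified preparation while sparing that of the natural mixture, and would warrant feeding mutants and healthy animals with and without it. These beetles live on plain milled wheat and yeast, so that explanation does not apply.

He has also addressed degradation and poor uptake. He should report DHA survival minus unsupplemented survival, with a confidence interval that treats jars as replicates. If the interval excludes a useful gain, he can say that DHA alone is insufficient at the exposure the oil provides.

Next he should fractionate the oil and feed each fraction at its original proportion, keeping whole-oil and unsupplemented controls and including healthy beetles. A recombined sample will show whether activity survived the separation. Testing fractions with added DHA is worthwhile too, because a compound that fails alone may still contribute to a mixture.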